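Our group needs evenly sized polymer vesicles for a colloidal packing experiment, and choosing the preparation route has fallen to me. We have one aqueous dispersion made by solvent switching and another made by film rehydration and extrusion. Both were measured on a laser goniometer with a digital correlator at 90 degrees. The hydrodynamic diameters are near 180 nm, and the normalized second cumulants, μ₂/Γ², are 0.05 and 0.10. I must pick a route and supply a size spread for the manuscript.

The quantity μ₂/Γ² is the ordinary dynamic light scattering polydispersity index under another name. Even on a goniometer, it reflects slight curvature in a decay weighted towards the strongest scatterers. A value of 0.05 cannot establish narrowness, its square root is not a trustworthy spread, and the 0.10 sample could be the better one. My decision needs images and a radius distribution from small-angle X-ray scattering (SAXS).

I will begin with transmission electron microscopy of both dispersions, looking for mixed shapes and a wide range of sizes. Small spheres contribute so little scattering that SAXS alone could miss them. Multilamellar or aggregated vesicles would require a different scattering model.

Then I will collect SAXS at about 1% w/w. The range should extend below the first minimum at q ≈ π/R, where R runs to the middle of the membrane. Several fringes would indicate similar radii, while washed-out minima would suggest breadth. The minimum near 2π/T belongs to the membrane thickness T, so I must keep it apart.

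In the vesicle fit, R and T each get their own Gaussian distribution. I will hold the stabilizer block's radius of gyration at Rg = √(contour length × Kuhn length/6). Because the instrument also blurs minima, I will model its smearing or omit affected points by the beamstop.

The deciding number is σR/R, the standard deviation of the radius over its mean. Roughly 15% would be relatively narrow, and roughly 30% broad. Those landmarks are model-dependent and come from one polymer family, so I will see whether my micrographs agree.

Last, I will compare 2(R + T/2 + 2Rg) with the light scattering diameter. A match supports the size without proving uniformity.

If I cannot get SAXS time, I will measure several hundred vesicles from each route, preferably by cryogenic microscopy, since drying distorts them. With neither, the manuscript will give the z-averages and indices and state that uniformity and ranking are unresolved.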